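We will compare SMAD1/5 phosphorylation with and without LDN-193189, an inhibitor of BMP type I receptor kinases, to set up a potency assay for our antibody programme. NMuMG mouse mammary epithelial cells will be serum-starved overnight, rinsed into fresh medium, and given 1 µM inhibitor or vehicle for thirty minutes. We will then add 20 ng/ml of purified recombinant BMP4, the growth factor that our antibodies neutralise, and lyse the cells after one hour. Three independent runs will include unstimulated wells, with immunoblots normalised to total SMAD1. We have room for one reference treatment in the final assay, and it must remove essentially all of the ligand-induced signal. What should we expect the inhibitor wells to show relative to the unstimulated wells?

BMP4 at 20 ng/ml is a little under 1 nM, given a dimer of roughly 30 kDa, and should produce strong SMAD1/5 phosphorylation within an hour. It signals mainly through ALK3 and ALK6, with some contribution from ALK2, and LDN-193189 inhibits all three. Cellular half-inhibition occurs at roughly 5 to 30 nM, so 1 µM is about thirty to two hundred times higher. A simple inhibition curve then leaves 0.5 to 3% of kinase activity, which would be hard to distinguish from background on a blot. The ligand binds outside the cell and cannot compete the drug off the kinase.

Timing could matter if the drug entered slowly or old phosphorylation lingered. However, this small molecule enters cells within minutes, and phosphorylated SMAD1/5 turns over in tens of minutes. We allow thirty minutes before stimulation and ninety before lysis, enough to establish the block and let much of the basal signal decay.

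A route around the inhibitor would be more serious. NMuMG cells also phosphorylate SMAD1/5 in response to TGF-beta, through a pathway involving ALK5, which this drug inhibits much less well. But we are adding purified BMP4, which does not act through that receptor. Overnight starvation and the rinse remove most serum factors and accumulated secretions, and whatever the cells release over ninety minutes would also be present in the unstimulated wells.

Off-target effects are possible at 1 µM, but to distort our ratio they would have to kill cells or substantially change total SMAD1. Ninety minutes is short for either, and normalisation covers modest differences in loading.

We should expect the inhibitor wells to sit at or somewhat below the unstimulated level, with essentially all of the BMP4-induced signal removed. Any dip below baseline would most likely reflect suppression of the cells' own BMP signalling. This outcome is very likely, so the comparison can proceed as designed, with LDN-193189 as the reference treatment.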